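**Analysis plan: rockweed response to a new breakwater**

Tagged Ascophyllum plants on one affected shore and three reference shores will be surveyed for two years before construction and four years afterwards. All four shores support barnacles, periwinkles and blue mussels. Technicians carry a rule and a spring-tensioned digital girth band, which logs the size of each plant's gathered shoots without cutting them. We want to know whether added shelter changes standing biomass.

Each reading arises from whatever the band encloses, which in the canopy can include mussels sewn in by byssus threads. The breakwater could alter settlement, so shells could masquerade as a shelter effect. Untangling would snap the shoots under study.

We will therefore close the band around all shoots 2–3 cm above the holdfast at every survey, although the widest girth calibrates better. We will log this circumference (c), plant length (L) and fouling. Plants of 2–10 cm need length only, with their own regression, and smaller ones will be counted.

About 200 off-plot plants will be measured likewise, then cut, cleaned and weighed. We will fit ln(mass) = a + b ln(L × c), testing for slope differences among shores. Bias-corrected predictions will be totalled per square metre, and the before-to-after change on the affected shore compared with that on the reference shores.

The size of the mussel error is unmeasured, so we will also band fouled off-plot canopies before and after cleaning. Duplicate basal readings will check repeatability.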